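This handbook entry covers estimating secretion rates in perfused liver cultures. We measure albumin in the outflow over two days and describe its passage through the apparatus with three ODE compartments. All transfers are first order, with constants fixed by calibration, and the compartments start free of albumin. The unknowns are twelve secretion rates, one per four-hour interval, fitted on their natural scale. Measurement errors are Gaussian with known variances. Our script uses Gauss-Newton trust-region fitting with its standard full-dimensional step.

In most biochemical ODE fits, the optimizer's Hessian is only an approximation. Exact subproblem solutions then tend to yield fewer successful starts per gradient evaluation than steps in the gradient–Newton plane, probably because they track curvature errors more closely. Reports vary between labs, so such fits deserve a pilot of both solvers from shared starts.

1. Check how the unknowns enter the predictions, because this determines whether that concern applies. With fixed first-order transfers, our predictions are linear in the secretion rates. The objective is therefore a convex quadratic, and Gauss-Newton gives its true Hessian.
2. Keep the standard exact step, since there is no Hessian error for it to follow.
3. Set nonnegative, plausible bounds and run to convergence. Every local minimum is global here, so a large multi-start search adds nothing.
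4. Verify that actual and predicted decreases in the objective agree to integration accuracy. A mismatch suggests a coding or tolerance problem.
5. Reconsider the solver if you ever estimate the transfer constants too, because the fit then becomes nonlinear.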